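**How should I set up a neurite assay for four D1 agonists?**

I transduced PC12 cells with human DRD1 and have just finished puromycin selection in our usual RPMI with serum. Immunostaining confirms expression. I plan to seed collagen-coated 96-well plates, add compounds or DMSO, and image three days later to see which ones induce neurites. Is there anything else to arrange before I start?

**Best answer**

Yes, change the growth medium now. PC12 cells release dopamine, and once they carry D1 they sprout without added agonist. Puromycin selection won't cure that. Your DMSO wells would probably grow enough neurites to shrink or hide a real effect.

Keep 10 µM haloperidol on the cells through passaging and plating (next time, from transduction). At that concentration it blocks D1. The day after seeding, wash thoroughly, since leftover antagonist makes agonists look weaker. Then put 10 µM reserpine in both compound and DMSO wells for the entire assay. It depletes dopamine stores while leaving the receptor available. With washout alone, the sprouting resumes.

At 48–72 hours, measure neurite length per cell and subtract reserpine plus DMSO from reserpine plus compound. Include 10 µM SKF81297, which should restore outgrowth under reserpine and show that the cells can still respond.

These doses come from one line, and self-stimulation is inferred from drug effects. Compare your untreated D1 and parental cells to gauge the background, and pilot the washes first.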